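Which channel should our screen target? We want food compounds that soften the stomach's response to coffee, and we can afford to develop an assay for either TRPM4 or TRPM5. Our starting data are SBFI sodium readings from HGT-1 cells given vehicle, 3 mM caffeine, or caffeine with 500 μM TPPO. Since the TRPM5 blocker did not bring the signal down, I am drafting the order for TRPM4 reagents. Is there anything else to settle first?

Hold the order, because TRPM5 is still a candidate. At that dose, TPPO by itself produces a caffeine-sized SBFI rise in HGT-1 cells. Expect the mixture to read about twice caffeine, although most of caffeine's response depends on TRPM5. Other doses may differ, so test them without caffeine. Swapping drugs is unreliable too: nicotine depresses the baseline, and 9-phenanthrol interferes optically. Choose your target by knocking down each channel separately, confirming by qPCR, and comparing R(caffeine)/R(vehicle) − 1, where R is the SBFI ratio, against mock and non-targeting controls. Both channels may contribute.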